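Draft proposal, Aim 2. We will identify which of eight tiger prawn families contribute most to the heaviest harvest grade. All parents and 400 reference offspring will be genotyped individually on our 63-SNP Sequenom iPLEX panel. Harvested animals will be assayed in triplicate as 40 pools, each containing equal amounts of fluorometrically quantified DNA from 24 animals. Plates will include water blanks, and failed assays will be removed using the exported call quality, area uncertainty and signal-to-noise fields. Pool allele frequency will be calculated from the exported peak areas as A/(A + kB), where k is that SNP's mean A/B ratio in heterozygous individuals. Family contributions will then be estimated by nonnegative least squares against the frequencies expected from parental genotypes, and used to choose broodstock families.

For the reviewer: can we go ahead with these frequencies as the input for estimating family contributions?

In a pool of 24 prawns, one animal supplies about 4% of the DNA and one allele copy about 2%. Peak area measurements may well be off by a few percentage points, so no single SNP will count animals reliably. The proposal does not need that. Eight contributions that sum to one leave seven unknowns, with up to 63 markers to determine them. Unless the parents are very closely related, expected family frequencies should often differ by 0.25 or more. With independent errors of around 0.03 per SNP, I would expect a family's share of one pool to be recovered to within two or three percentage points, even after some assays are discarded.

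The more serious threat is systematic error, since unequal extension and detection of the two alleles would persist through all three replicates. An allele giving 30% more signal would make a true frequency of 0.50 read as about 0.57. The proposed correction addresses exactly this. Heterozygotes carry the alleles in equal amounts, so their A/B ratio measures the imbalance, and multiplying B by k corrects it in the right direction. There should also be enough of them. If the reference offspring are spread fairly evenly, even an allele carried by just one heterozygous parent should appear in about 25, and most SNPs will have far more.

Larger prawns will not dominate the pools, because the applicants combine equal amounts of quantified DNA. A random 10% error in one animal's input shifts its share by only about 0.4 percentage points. But k only fixes the middle of the scale, so what does the formula return when an allele is absent? It reaches zero or one only if the empty position has no area, and baseline noise can easily supply some. With k equal to one, a false area of 2 beside a true peak of 20 makes a missing allele read as 9%, or more than four copies in a pool. That assay could pass every filter on the strength of its real peak. Since areas cannot be negative, the error would not average away over replicates or pools, and the fit could credit it to families that carry the allele.

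I would not go ahead as written. The parents and reference offspring already provide what is needed to correct this. For each SNP, the applicants should find the mean allelic proportion in each of the three genotype classes, assign those means frequencies of zero, one half and one, and interpolate pool readings between them, clamping values outside that range. Those calibrated frequencies should be the input for estimating family contributions.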